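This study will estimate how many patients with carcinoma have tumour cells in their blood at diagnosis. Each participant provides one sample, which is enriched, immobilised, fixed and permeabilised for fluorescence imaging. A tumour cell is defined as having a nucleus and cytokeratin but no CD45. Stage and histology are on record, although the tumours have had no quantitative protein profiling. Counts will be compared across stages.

Detection must accommodate low cytokeratin expression. A directly labelled cocktail can leave roughly 90% of such cells below threshold, since recognising more isoforms does not guarantee sufficient fluorescence. Samples will therefore be incubated with unconjugated mouse IgG1 cytokeratin primaries, washed, and developed with a bright secondary specific for IgG1. Leukocytes will be marked with an IgG2a CD45 antibody, which escapes that secondary. As the benefit is not established in patient material, we will report recovery (100 × detected / spiked) for the dimmest relevant line alongside all counts. Cytokeratin-negative cells will remain undetected.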